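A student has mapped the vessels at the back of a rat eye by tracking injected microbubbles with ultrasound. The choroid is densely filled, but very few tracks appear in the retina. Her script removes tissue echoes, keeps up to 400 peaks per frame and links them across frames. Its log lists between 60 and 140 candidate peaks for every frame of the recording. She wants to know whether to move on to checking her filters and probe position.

Go ahead with the filter and probe checks. Each frame contains B bright bubble peaks, C clutter and noise peaks, and D dimmer retinal bubbles. Keeping the strongest N leaves at most N − B − C places for the retina, assuming C outshines D. That layer can therefore vanish once B + C reaches N, even when N exceeds B + D. One would then rerun uncapped first, and denoise before localization to exclude false detections from measurements. Here, B + C + D never exceeds 140, against N = 400, so the limit discarded nothing.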